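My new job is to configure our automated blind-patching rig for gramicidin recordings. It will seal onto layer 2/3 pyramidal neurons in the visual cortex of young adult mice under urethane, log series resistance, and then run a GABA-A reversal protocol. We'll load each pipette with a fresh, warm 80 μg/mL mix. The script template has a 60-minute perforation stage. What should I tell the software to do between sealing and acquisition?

That stage would probably idle for 50 needless minutes per failed seal. With this mix in these cells in vivo, successful patches hit roughly 50 MΩ within 10 minutes. The timing comes from one setup, so I'll expect it on our robot and check the logs. Slow patches might mature if kept, though experience suggests otherwise. I'll have the script start its clock at gigaseal and acquire only when resistance has plateaued below 100 MΩ. If it's still above 100 MΩ at 10 minutes, the rig will retract and request a new pipette.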